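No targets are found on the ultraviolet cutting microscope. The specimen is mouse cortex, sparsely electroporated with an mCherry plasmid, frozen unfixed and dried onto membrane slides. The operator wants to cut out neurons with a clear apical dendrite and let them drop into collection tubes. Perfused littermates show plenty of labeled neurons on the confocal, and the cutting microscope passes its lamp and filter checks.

The likely cause is loss of soluble mCherry through membranes damaged by freezing and thawing. This happens before the slide reaches any instrument, so longer exposures will not help. Fixed littermates cannot reveal the problem.

To select by dendrites, electroporate a direct multipass fusion, such as eNpHR3.0-YFP, ChR2-YFP or mCherry-TRPV2, with no intervening 2A or IRES. These remain visible in somata and processes after dehydration. Farnesylated GFP does not.

Aim to label about a tenth of cells. Dry 10–12 µm sections for five minutes, immerse them in 75%, 95% and 100% ethanol for 30 seconds apiece, and finish with one minute of xylene. Cut promptly at about 40×.

Cortex and membrane slides are untested, so verify dendrite visibility on unfixed sections, with glass slides alongside. Remember that these anchors are active channels or pumps and might alter expression.

If cell bodies alone would do, test your existing reporter first using fresh embedding, precooled slides and sections held frozen until rapid dehydration. That can preserve tdTomato and EGFP somata, but mCherry needs checking.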